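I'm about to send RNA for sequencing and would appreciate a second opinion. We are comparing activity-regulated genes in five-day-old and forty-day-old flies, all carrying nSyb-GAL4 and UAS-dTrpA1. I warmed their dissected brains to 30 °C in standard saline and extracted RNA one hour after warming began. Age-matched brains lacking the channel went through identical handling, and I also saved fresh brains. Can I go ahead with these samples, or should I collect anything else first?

Go ahead with the samples you have. A later harvest, at about 90 minutes, is needed when high KCl is the stimulus, because isolated fly brains respond slowly to it and show mostly stress genes at one hour. Your neurons were fired through dTrpA1, for which one hour is appropriate.

Confirm hr38 induction in a small aliquot, then prepare the libraries. Within each age, compare channel-expressing brains with the warmed controls to account for temperature itself. Then test whether the size of that response differs between young and old flies.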